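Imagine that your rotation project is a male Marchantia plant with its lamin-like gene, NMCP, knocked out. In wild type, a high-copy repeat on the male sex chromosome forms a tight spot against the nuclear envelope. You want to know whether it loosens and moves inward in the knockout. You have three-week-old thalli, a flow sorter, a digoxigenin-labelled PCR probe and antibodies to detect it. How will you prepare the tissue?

Many of you will reach for 4% formaldehyde, reasoning that mutant nuclei could be fragile and that so large a target is bound to light up. But even routine fixation can leave this knockout completely dark while your wild-type control looks excellent. Crosslinks may obstruct denaturation or probe entry, although that explanation is untested.

So begin with 0.1% for both plants. Multiply final volume by target concentration and divide by stock concentration: for 10 mL, you need 62.5 µL of 16% stock. Fixation this light can reveal the mutant locus while leaving the wild-type spot compact and peripheral.

Treat that number as provisional, since its basis is qualitative and covers just one repeat. Run 0.3% and 1% too, always including the mutant, with the same temperature and half an hour under vacuum. Count how many intact nuclei show any signal, and settle on a single dose where both plants score high and about equally. Check that hybridization leaves nuclear size and shape unchanged, then measure volume and position, and report those detection rates.

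What if the knockout is still blank? Try your probe on chromosome spreads fixed in 3:1 ethanol and acetic acid. A signal there tells you that the repeat is present and that your preparation needs attention.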